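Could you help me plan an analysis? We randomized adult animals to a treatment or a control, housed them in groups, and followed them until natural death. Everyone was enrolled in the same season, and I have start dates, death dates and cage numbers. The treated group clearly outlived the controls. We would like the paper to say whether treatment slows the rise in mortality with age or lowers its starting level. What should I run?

Plan on a second, independent cohort before making either claim. The division between starting level and rate of rise can change sharply on repetition, even when it is highly significant and the overall benefit repeats. One likely reason is that the estimates offset each other, so the timing of early deaths moves both. Your intervals contain no variation between cohorts, even if you bootstrap cages.

For this paper, present Kaplan–Meier curves and a Cox hazard ratio first. Then fit h(t) = a·exp(bt) from treatment onset, allowing both Gompertz parameters to differ by arm. Give baseline hazard a and doubling time ln(2)/b together, with intervals, and state that the split is unreplicated. Overlay the fitted curves on the observed ones, and see whether delayed entry or censoring the longest lives changes the estimates.

Fit the next cohort on its own. For each parameter, divide the difference between the two cohorts' treatment effects by √(SE₁² + SE₂²). A magnitude above about 2 signals disagreement, but a smaller one may only reflect imprecision, so require similar directions and sizes before classifying. How often splits fail to repeat is unknown, and your replicate is the direct check.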